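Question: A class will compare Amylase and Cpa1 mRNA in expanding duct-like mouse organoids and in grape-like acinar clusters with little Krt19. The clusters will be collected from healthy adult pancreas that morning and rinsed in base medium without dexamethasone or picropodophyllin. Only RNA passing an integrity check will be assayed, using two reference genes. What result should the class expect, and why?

Model answer: Pancreatic ribonucleases are the obvious worry, but the integrity check excludes degraded samples.

Predicting enzyme expression from shape and a low ductal marker resembles judging a process by its early signs, which misleads when later steps remain undone. Redifferentiating organoids kept in dexamethasone and picropodophyllin beyond day 4, for example, lose Krt19 but have a blunted enzyme rise, so they need both drugs for days 0–4 only.

That error requires cells with maturation still ahead of them. These clusters matured in the animal and are sampled on the day of isolation, so they have no identity to rebuild and need no drug pulse. The class should extract RNA as planned and expect much more Amylase and Cpa1 in the clusters than in the expanding organoids.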